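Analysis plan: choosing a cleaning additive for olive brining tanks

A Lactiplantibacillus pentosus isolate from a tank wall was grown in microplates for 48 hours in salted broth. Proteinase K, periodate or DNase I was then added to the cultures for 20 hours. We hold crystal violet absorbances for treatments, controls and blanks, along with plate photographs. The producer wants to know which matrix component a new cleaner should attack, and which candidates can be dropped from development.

These readings arise when dye binds to whatever survives washing, so each is roughly retained biomass times dye uptake per unit biomass. Protease and periodate can raise the reading, possibly by opening up a layer that stays attached. A ranking by percent removal would misread this as growth or discard it as error.

1. We will compute R = (treated − treatment blank) / (control − control blank) and use two-sided tests. Controls lacking any stock ingredient, especially detergent, will be rerun with their treatments.

2. An R below one will nominate that target. DNA remains a full candidate, because it may support a two-day biofilm and DNase can act despite salty spent broth.

3. An R above one will prompt inspection of the photographs for spreading, and attached cell counts in repeat wells. Equal or fewer cells would suggest altered dye binding, while more would suggest growth or better retention. Neither shows that the polymer is absent.

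4. An R near one will eliminate nothing until reagent activity in this medium is confirmed.

Loosening is an unproven explanation, and our recommendation will cover this isolate only.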